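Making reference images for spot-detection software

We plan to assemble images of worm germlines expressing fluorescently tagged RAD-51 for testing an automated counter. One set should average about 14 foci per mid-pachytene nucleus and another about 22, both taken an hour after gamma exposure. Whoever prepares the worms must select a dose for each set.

1. Base both doses on manual counts, since break predictions can set them too low. Immunostained N2 mid-pachytene nuclei add around 0.7 foci per Gy an hour after 10 to 30 Gy, against 2.3 predicted breaks.

2. Try 0, 10 and 30 Gy first in the tagged strain. Laboratories get differing yields, and a tag may change yours.

3. Count about six gonads per dose at one hour with your final imaging settings, so the calibration matches the reference sets.

4. Graph the averages and read off the doses for 14 and 22 foci.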